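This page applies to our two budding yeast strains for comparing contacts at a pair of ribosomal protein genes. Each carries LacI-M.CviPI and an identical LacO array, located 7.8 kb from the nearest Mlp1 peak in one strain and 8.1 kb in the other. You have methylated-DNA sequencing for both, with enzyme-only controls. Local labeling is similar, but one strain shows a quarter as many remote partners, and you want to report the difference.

1. Read the anchor distances first. Arrays within about 3 kb of a pore attachment undercount remote partners, probably through restricted movement, and need shifting to 7–9 kb. Both of these already sit near 8 kb, so keep the strains.
2. Call contacts against the controls with the same thresholds, so that the totals are comparable.
3. Report the fourfold difference as observed if replicates agree, because closeness to an anchor does not explain it. Give both distances so that readers can see this.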